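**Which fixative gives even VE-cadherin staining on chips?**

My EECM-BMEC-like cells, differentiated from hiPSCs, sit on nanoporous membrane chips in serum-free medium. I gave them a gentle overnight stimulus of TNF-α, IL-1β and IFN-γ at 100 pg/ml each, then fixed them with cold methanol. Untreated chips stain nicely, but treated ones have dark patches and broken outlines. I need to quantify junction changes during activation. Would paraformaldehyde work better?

**Best answer**

Check whether those patches contain nuclei before changing fixative. For these cultures, 100 pg/ml of that mixture is harsh, however small it looks beside ng/ml protocols. Cells can be lost from about 50 pg/ml, and most barriers fail around 25. No fixative will restore cells that left overnight.

To find out, set up fresh chips at 0, 1, 10, 25, 50 and 100 pg/ml of each cytokine, keeping your medium and timing. The crucial step is to view the membranes edge to edge by phase contrast while the cells are still alive. Photograph any gaps and mark them as smaller or larger than a cell. A hole that is already there cannot be a methanol artifact.

Then test lucifer yellow leakage, which can reveal damage you cannot see, and stain for ICAM-1, junctions and nuclei. Quantify VE-cadherin at a dose where ICAM-1 exceeds same-day controls and cell numbers hold steady. That will probably be around 10 pg/ml, with a modest ICAM-1 increase. These figures are based on one line, and the cell-loss range is only qualitative, so yours may shift.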